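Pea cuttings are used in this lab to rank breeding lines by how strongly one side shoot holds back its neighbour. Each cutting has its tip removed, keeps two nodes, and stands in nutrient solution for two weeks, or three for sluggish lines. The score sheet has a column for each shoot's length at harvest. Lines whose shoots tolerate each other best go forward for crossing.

1. Measure both shoots daily. Harvest lengths look alike whether the shoots grew together or one dominated, stopped, and was caught up. An extra week does not ensure a matched stage.
2. Find the growth rate that separates slow from rapid elongation in your curves, since the Arabidopsis value of about 2.5 mm/day may not suit pea. Score only cuttings with a shoot exceeding it, and record their percentage.
3. Plot upper against lower shoot length for every cutting, joining successive days. This step decides the ranking. A diagonal suggests weak competition, a path along an axis shows dominance, and an axis followed by a sharp turn toward the diagonal suggests inhibition and then release.
4. Count these patterns per line, checking on time curves whether second shoots started only as the first slowed. Such handovers occur in some Arabidopsis lines, but their frequency in pea is unknown.
5. Calculate longer length divided by combined length. Accept values near 0.5 as tolerance only where growth was simultaneous, or you may select strong competitors by mistake.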